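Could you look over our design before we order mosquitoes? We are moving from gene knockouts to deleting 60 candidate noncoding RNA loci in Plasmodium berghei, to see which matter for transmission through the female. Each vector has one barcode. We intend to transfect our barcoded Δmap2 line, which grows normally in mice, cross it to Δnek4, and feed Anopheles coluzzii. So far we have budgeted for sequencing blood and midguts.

I would switch to a barcoded Δhap2 line and add salivary glands. A deletion chosen to disable males can also harm the offspring of a cross, however well the line grows in mice. Expect the Δmap2 barcode to account for an even half of blood reads, then a smaller, unpredictable fraction in oocysts and sporozoites. This rests on little evidence, so make Δhap2 prove itself too.

1. Run a small cross first. Take blood from day 5 after transfection, once selection is complete, then midguts around day 12 and glands on day 21 after feeding.
2. In every sample, compute B/(B + T), where B is background reads and T is all target reads. Proceed only if mosquito replicates stay near 50%, with scatter comparable to blood.
3. Split your loci into two pools of 30, each with four replicates of about 50 mosquitoes. Include known transmission-defective controls.
4. Score each deletion as a fraction of T, relative to the blood fed, and confirm hits clonally.

Unchanged loci may still matter, because the male contributes an intact copy.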